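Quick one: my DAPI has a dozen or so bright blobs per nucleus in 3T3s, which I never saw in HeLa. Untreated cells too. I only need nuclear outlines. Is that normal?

Yes, that's completely normal. 3T3s are mouse cells, and those blobs are chromocenters, where the heterochromatin around the centromeres of several chromosomes clusters together. Mouse major satellite DNA is abundant and AT-rich, so DAPI lights it up strongly. Human cells such as HeLa don't form such prominent clusters, which is why their nuclei look smoother.

There's no need to change your staining, but the spots can fool automatic segmentation. In Fiji, apply a Gaussian blur with a sigma of about 1 µm, threshold, run Fill Holes, then use Analyze Particles with a minimum area of around 40 µm². Try Huang or Li thresholding if Otsu picks out only the blobs. Add a binary watershed only if nuclei touch, since it can split elongated ones.

If the spots still cause trouble, use a median filter wider than they are, or cap the brightest intensities before thresholding. For crowded fields, StarDist or Cellpose usually separates nuclei better, though you may need to downscale high-magnification images so that they don't detect individual chromocenters.

When acquiring, set the exposure so that the dimmer nucleoplasm is well above background, as that defines your edge. A little saturation in the spots won't matter for outlines. Overlay the masks on a few fields before running the whole batch.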